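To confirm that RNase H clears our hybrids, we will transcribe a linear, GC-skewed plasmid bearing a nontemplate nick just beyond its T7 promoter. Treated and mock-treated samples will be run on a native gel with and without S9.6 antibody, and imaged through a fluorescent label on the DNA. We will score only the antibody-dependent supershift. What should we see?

S9.6 can also bind free structured RNA, but that will be invisible in your DNA channel. A subtler issue is the loose end on the displaced strand, which lets it fold, probably into hairpins, instead of reannealing. RNase H can then leave a template gap that increases S1 cleavage.

Such gaps may well form here. However, neither a DNA flap nor a bare template is a hybrid, so neither changes your answer. Proceed as drafted.

1. Digest and mock-digest equal portions.
2. Run each with and without antibody.
3. Expect a supershift in the mock sample and none after complete digestion, and report that loss as hybrid removal.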